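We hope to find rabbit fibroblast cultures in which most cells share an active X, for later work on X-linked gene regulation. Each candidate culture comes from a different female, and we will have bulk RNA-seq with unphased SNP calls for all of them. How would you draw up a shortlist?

The natural first move is to rank cultures by X-linked allelic imbalance and take the highest. However, occasional public samples from pigs, rats and several other mammals also have imbalanced autosomes, which X-inactivation cannot explain. If your rabbit libraries include any, that ranking could favor them. Apply your X analysis, with thresholds unchanged, to the two most nearly X-sized autosomes in each culture. Put a culture aside when either folded major-allele estimate is at least 0.60, a reasonable working line. Shortlist the highest X values among those left.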